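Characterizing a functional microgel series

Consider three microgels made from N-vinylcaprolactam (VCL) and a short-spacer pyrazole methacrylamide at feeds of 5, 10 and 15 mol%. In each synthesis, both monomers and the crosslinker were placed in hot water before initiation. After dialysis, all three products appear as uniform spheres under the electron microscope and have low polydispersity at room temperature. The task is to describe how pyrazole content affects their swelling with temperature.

Measure the composition of each product before predicting any swelling. Because methacrylamides react faster than VCL, it is tempting to picture a comonomer core inside a VCL shell that collapses near 32 °C. With a short spacer, however, VCL may never join the particles. Expect roughly double the intended comonomer content at lower feeds, and possibly almost pure comonomer near 15 mol%. Such particles are still uniform spheres, but they have no thermal response.

1. Weigh a dialyzed, thoroughly dried sample and call its mass in grams m. Add deuterated chloroform and a known amount of benzyl benzoate, n_s moles.
2. Record a quantitative proton NMR spectrum. Select a pyrazole signal above 6 ppm, where poly(VCL) does not interfere, avoiding the standard's peaks.
3. Calculate comonomer moles as n = n_s × (I/H)/(I_s/H_s). Here I is an integral, H is its proton count, and s marks the standard.
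4. Neglecting crosslinker, calculate VCL moles as v = (m − nM)/139.2, where M is the comonomer's molar mass. Use n/(n + v) as the pyrazole monomer fraction in every plot.
5. Compare hydrodynamic sizes at 20 and 50 °C. Constant size together with absent poly(VCL) signals indicates exclusion. Increasing size and polydispersity suggest aggregation, which can hide collapse.
6. Run full ramps on responsive samples. Confirm collapse by turbidity and by fading poly(VCL) signals in heavy water, then cool to check reversibility.

If the composition is wrong, prefer a long-spacer pyrazole methacrylate, which should match feeds of 5–15 mol%. Where the short spacer is essential, reduce its loading or let VCL and crosslinker react for about three minutes before adding it. Some enrichment will persist, so tune the delay by NMR and image the new particles.

The suggested cause, that pyrazoles near the backbone make growing chains too hydrophobic for VCL, is unproven. The effect of spacer length has also not been separated from that of the polymerizable group.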